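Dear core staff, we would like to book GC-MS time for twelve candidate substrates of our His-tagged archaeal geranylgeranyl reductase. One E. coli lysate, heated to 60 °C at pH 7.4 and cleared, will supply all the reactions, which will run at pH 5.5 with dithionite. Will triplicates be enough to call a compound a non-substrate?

All your replicates share a stock that is made in one buffer and used in another. If a protein loses solubility on such a transfer, every repeat inherits the loss, and replication cannot expose it.

This reductase, once heat-enriched, largely precipitates at pH 5.5. The evidence is only qualitative and the cause is open, but you risk three concordant negatives for a real substrate.

Please change the preparation before booking. Use metal-affinity resin on unheated lysate, which gives enzyme that withstands the acid. Elute at pH 7.4, and acidify when you put the reactions together. Send us a known-substrate reaction first, and check on a gel that the enzyme stays in the supernatant after a full incubation and spin. If both pass, book your triplicates with that positive control alongside.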